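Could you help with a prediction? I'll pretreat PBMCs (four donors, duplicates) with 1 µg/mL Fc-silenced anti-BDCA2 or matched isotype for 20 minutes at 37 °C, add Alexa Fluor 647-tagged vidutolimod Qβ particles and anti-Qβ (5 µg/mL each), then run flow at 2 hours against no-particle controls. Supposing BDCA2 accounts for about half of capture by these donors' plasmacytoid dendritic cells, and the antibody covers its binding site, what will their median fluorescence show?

The main thing to ask is whether your blocker does more than cover BDCA2. An antibody bound to a plasmacytoid dendritic cell could also engage neighbouring CD32 through its Fc, removing a second capture route and exaggerating the drop. Yours is Fc-silenced, so that should be minor, and free isotype at about 7 nM will barely compete with antibody-coated particles.

At 37 °C, anti-BDCA2 also signals and drives internalization of its receptor. The signalling would matter greatly for an interferon readout, but you are measuring particle fluorescence at two hours, and internalization mostly removes a route you already meant to block. Shifting the answer would require a substantial change in the other uptake routes, which seems unlikely over that interval. It does affect gating, because treated cells may stain poorly for BDCA2. Identify them as lineage-negative, HLA-DR-positive, CD123-high and BDCA4-positive instead.

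The dye could add some nonspecific binding, but it is identical in both arms, and cyanine-type stickiness mainly concerns monocytes. Alexa Fluor 647 also stays bright in acidic endosomes, so the signal should track bound plus internalized particles reasonably well.

On your supposition, expect the anti-BDCA2 median to be roughly half the isotype median after subtracting the no-particle background, while remaining clearly above that background. For illustration, a background of 100 and an isotype median of 2,100 would predict about 1,100. Calculate that ratio within each donor, using linear fluorescence values.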